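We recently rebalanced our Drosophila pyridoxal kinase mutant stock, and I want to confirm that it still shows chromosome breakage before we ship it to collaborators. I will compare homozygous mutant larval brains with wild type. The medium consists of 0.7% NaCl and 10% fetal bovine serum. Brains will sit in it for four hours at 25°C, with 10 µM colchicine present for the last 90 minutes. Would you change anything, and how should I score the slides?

Go ahead with the standard colchicine arrest exactly as you have planned it. These mutants do become hard to arrest when their brains are incubated in 1% glucose. A large minority of mitotic cells then keep their spindles, and 1.7 mM tyrosine is included to reduce that resistance. Your medium contains no added sugar, so both genotypes should lose their spindles normally and tyrosine is unnecessary.

1. Select homozygous mutant larvae using your balancer's larval marker, and collect wild-type larvae of the same stage. Dissect at least eight brains of each genotype, with a few extra in case of poor squashes.
2. Place each genotype in 2 mL of your saline and serum at 25°C. Run the dishes side by side using one batch of medium.
3. After 2.5 hours, bring each dish to 10 µM colchicine and leave it for another 90 minutes.
4. Move the brains through your normal hypotonic treatment and fixation, then squash and stain them.
5. Code the slides so that the scorer does not know the genotype. Aim to read 800 metaphases per genotype, keeping a separate tally for each brain.
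6. Express each brain's result as 100 × aberrations / metaphases, and compare the genotypes using brains as the replicates. Should any cells be too fragmented to count, use the percentage of cells with aberrations for both genotypes.

Expect a mutant that has kept its phenotype to show roughly six aberrations per 100 cells, while wild type should stay below one. The exact level may depend on your allele, so judge it against the wild type you run alongside. Leave pyridoxal phosphate out of these dishes, since it suppresses the breakage you are trying to confirm.

If the mutant shows a clear excess, you can take that result at face value and send the stock.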